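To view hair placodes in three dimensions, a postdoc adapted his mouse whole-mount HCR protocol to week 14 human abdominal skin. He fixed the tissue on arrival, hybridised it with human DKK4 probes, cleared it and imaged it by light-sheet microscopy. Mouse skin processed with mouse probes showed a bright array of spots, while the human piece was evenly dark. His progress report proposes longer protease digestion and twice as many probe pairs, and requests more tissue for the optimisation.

I would postpone the optimisation, because a perfectly working assay would probably give the same dark image. Native human fetal placodes contain too little DKKK4 transcript to stain, even though they express other WNT targets. Even a positive whole-skin RT-PCR would not predict visible signal, and the mouse sample says nothing about the human probes.

He should divide the next specimen into three. One piece should be fixed immediately and probed for DKK4 and EDAR together. EDAR spots will show that placodes exist, RNA is intact and reagents penetrate. The other pieces should spend about 20 hours on filters at 37°C in DMEM with 5% fetal bovine serum, one with vehicle and one with 250 ng/mL WNT3A plus 500 ng/mL RSPO2. Culture induces a little DKK4, and stimulation induces much more.

If the stimulated piece lights up while native placodes show only EDAR, he can report DKK4 as below detection. If it stays dark, the probes and stimulation need troubleshooting. Human evidence is sparse, so he should avoid claiming complete absence or lack of function.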